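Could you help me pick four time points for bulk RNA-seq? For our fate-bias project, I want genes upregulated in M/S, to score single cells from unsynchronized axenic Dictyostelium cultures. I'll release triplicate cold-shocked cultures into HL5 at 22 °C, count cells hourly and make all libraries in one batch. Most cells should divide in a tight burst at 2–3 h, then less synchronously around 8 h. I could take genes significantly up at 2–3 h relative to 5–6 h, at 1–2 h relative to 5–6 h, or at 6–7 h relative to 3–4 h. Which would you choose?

Dictyostelium has little or no G1, so S follows mitosis almost immediately and most of the cycle is G2. Cell counts rise only when cytokinesis finishes, which means transcripts needed for mitosis and replication should accumulate somewhat before each rise. That makes 1–2 h and 6–7 h plausible windows, while 2–3 h may be slightly late.

Suppose I took the tight first burst and got a long, convincing list against 5–6 h. Cells recovering from prolonged cold would give me that too. Lingering cold-induced transcripts, the response to rewarming and restarting growth could all be high early and low later, whatever the cycle phase. Triplicates would reproduce that faithfully, and neither hourly counts nor a single library batch would separate it from M/S. In unsynchronized cells, the score could then measure stress or metabolic state, which might itself predict fate and so appear to confirm the project's idea. Both early contrasts have this weakness.

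What else could raise a gene at 6–7 h relative to 3–4 h? Fading stress transcripts run in the wrong direction, so they largely drop out. Slow recovery or increasing density could still contribute, but both windows are further from the shock, and the comparison sets cells approaching division against cells that have mostly just completed it.

If that contrast showed little, I would suspect weaker synchrony in the second wave, or S-phase transcripts lingering at 3 h. Those mainly cost sensitivity. A broad wave centred near 8 h should already have many cells expressing division genes by 7 h, and for scoring single cells I would accept a shorter list in exchange for less contamination.

I would sample at 3, 4, 6 and 7 h and take genes up at 6–7 h relative to 3–4 h. Before relating the score to fate, check that the candidates covary with known mitotic and replication genes in your unsynchronized single cells, allowing for sequencing depth. Keep those that do and drop those that do not.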